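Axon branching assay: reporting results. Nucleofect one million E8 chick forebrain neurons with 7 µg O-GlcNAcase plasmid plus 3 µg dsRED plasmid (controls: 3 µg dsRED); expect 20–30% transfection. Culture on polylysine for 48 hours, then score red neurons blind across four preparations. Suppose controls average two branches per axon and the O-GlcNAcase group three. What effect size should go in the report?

The first thing to consider is whether red neurons really carry the enzyme plasmid, since any that don't would dilute the effect. Plasmids mixed before nucleofection enter the same permeabilised cells in many copies, so their uptake is strongly correlated, and your 7:3 mass ratio favours the enzyme. The 20–30% efficiency describes how many cells are transfected, not how many red cells have both. If roughly 80–90% coexpress, the true gain would be about 1.1 to 1.25 branches instead of one. Only about half could be coexpressing if the real gain were twice what you saw, which is unlikely here.

The groups also receive different amounts of DNA, 10 µg versus 3 µg. A heavier load could affect survival or dsRED brightness, but it would more plausibly stunt or obscure branches than add 50% more. I wouldn't expect it to explain your result, although you should state the amounts and balance future controls with 7 µg of empty vector.

Report the observed effect: one extra branch per axon, from two to three, which is a 50% increase or 1.5-fold, in dsRED-positive neurons cotransfected with O-GlcNAcase versus dsRED alone at 48 hours. Give the confidence interval from the four paired preparation-level differences. Don't scale the effect up for transfection efficiency or presumed missing plasmid, because scoring red cells already excludes the untransfected ones and any remaining dilution should be small.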